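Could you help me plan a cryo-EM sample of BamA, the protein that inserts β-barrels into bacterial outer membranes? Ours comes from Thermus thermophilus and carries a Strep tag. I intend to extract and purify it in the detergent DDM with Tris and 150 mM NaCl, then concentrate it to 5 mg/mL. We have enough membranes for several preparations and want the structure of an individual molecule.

Make one batch as planned, then run the concentrate on blue-native PAGE, which separates proteins by size without dismantling their assemblies. If it is mainly intact monomer, keep your protocol.

I suggest this because a mitochondrial relative, the SAM complex of the fungus Thermothelomyces thermophilus, forms artificial dimers during purification. There, early addition of 200 mM arginine favors single complexes after extraction in LMNG or GDN detergent. Whether that carries over to BamA or DDM is unsettled, but similar pairing could leave you solving an artifact that an SDS gel would miss.

If unwanted dimers show up:

1. Split one lot of membranes three ways.
2. Leave one portion unsupplemented, give one 200 mM arginine and give the third an additional 200 mM NaCl. Match the pH, and maintain these conditions from solubilization through affinity elution.
3. Compare the concentrates in neighboring native-gel lanes.

Choose arginine if only it reduces pairing, or either additive if they help equally. If neither does, explore another detergent or nanodiscs. Image the preparation that gives mostly full-length, unpaired BamA.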